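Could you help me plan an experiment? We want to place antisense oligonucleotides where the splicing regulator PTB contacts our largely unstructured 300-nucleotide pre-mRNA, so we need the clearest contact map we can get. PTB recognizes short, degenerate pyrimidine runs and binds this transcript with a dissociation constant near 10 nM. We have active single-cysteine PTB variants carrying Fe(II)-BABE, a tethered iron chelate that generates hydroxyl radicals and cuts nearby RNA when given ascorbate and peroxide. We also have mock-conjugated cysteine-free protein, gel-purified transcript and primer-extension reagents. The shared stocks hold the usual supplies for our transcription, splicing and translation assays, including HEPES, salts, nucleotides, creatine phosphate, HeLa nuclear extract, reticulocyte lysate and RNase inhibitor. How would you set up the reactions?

The natural setup is purified RNA and tagged PTB in buffer, so I would first ask whether that can give a sharp map. Tethered cleavage works well on ribosomes and other folded RNAs because the protein sits in one position and the iron always faces the same nucleotides. Your RNA is flexible, and PTB has four RNA-binding domains that each accept many pyrimidine runs. A 10 nM affinity could therefore reflect many alternative arrangements, whose cuts would add up to a smear or mark sites unused during splicing.

Would less PTB solve that? It would reduce extra loading, but a single molecule could still choose among similar sites. Competitor RNA would suppress weak binding, yet leave the whole transcript exposed. In the nucleus, other proteins cover much of the RNA and may stabilize particular PTB arrangements. Your nuclear extract can supply those competitors and partners, and suits a pre-mRNA better than reticulocyte lysate does. The cruder reaction may well give the cleaner map.

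Extract could bring its own problems. Endogenous PTB will compete, but added protein should exchange with it. Nuclease cuts will also appear with your mock conjugate and can be subtracted. Quenching concerns me more, since extracts usually contain glycerol, a radical scavenger, although generating radicals beside the RNA gives some protection.

I would therefore make the map in nuclear extract under splicing conditions, first dialysing the extract into glycerol-free HEPES and salts. Start with roughly 30% extract, 10 to 20 nM transcript, magnesium, ATP, creatine phosphate and RNase inhibitor, with each variant at about 30, 100 and 300 nM. Assemble for ten minutes at 30 °C, chill, cleave briefly with fresh ascorbate and peroxide, quench with thiourea, and recover the RNA for primer extension. Treat the mock conjugate identically, and run buffer-only reactions alongside to show whether extract focuses the pattern or merely weakens it.

I am moderately confident that it will focus it. Aim your oligonucleotides at the pyrimidine runs beside cuts that persist or strengthen in extract.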